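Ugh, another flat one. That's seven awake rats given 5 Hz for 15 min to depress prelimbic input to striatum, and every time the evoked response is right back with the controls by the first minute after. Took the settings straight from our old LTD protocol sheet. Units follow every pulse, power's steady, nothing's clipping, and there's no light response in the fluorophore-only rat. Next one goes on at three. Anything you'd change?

I'd change the induction protocol. Seven rats without even a brief dip is enough, and your checks show the light is driving the tissue. If that sheet was written for slices, that's my first suspect. Slice protocols work in some awake preparations and do essentially nothing in others, so test each in your pathway against controls given only test pulses.

At three, I'd try 10 Hz for 10 minutes, keeping your pulse width and induction power. That range can depress prefrontal input to accumbens, though it may not transfer either. Take 20 to 30 minutes of stable baseline, probing every 30 seconds, and follow for an hour, comparing periods of quiet wakefulness. Save the responses during the train too.

Before starting, run a quick input-output curve and set the test pulse to about half maximum. A saturating pulse can hide depression even when nothing clips. Add some paired pulses 50 ms apart before and after, since a rising ratio would suggest reduced release.

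The other possibility is that you're measuring opsin current or the fiber volley, neither of which the fluorophore-only rat would show. Look at your existing traces now. A peak starting within a millisecond or two of light onset and barely changing through the train is suspect, so remeasure any later component separately. If it's ambiguous, local glutamate receptor blockers in a separate session should remove only the synaptic part.

If you get a dip that recovers, try repeating the train in spaced blocks or across days. If two or three rats stay flat with a submaximal, clearly synaptic response, try 1 Hz for 10 to 15 minutes and, separately, short pulses at 60 Hz for five minutes if your opsin can follow. In awake mice, 60 Hz can strongly depress orbitofrontal input to dorsomedial striatum where 5 Hz does little, but rat prelimbic input may differ. Should those fail too, and you mainly need the pathway weakened during behavior, move to hM4Di with local agonist infusion into striatum.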